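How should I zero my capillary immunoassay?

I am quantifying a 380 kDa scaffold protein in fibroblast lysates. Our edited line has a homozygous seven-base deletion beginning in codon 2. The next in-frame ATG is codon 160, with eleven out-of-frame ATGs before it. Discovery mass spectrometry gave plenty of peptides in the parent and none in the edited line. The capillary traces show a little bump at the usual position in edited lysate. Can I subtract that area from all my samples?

Best answer: Run an independent null beside the parent and your edited line before subtracting that bump. A frameshift this early can leave a transcript that escapes nonsense-mediated decay and still yields protein, probably from a downstream start. If so, your subtraction would lower every result and make the knockout look complete by definition.

Those eleven ATGs do not guarantee that translation is blocked. Nor does the empty peptide list establish absence, since identifications do not fall in proportion to abundance. Forcing quantification of unidentified peaks would give only a rough upper bound.

1. Make the null, preferably by removing the entire gene. Verify that its transcript is gone, and inspect the locus for rearrangements.
2. Meanwhile, measure mRNA in your current line by qRT-PCR. Normal or raised levels leave translation plausible. Ribosome association would add support without identifying the frame.
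3. Work out which domains and epitopes a start at codon 160 preserves. Skipping 159 codons at 0.11 kDa each removes about 17 kDa, easily overlooked at 380 kDa.
4. Try other antibodies against retained regions, and stain cells to see whether the signal occupies the expected compartment.
5. Assay all three lines together at equal loading, with replicates. Inspect long exposures for a peak that appears in the mutant and is missing from the null.
6. Calculate the residual fraction as (M − N)/(W − N), using mean unsaturated peak areas for mutant, null and parent respectively. If M and N are indistinguishable, your proposed subtraction is justified.

Leakage can reach about a tenth of normal, although that estimate comes from a single protein and yours could leak more or not at all. If you cannot obtain a null, subtract only a no-primary control, report the remainder as possible residual protein, and describe the line as having strongly reduced expression.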